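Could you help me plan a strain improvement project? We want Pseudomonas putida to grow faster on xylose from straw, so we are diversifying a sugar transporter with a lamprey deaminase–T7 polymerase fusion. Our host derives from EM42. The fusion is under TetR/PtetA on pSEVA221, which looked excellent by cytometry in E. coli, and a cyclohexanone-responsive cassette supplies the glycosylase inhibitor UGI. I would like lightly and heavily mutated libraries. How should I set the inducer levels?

A Tet cassette that switches cleanly in E. coli can run almost fully on in P. putida without inducer, even at low copy number. For your combination, expect about 1-fold induction, so different doses would probably give similar libraries. That forecast rests on one cassette, lineage and dose. Other Tet designs, including some called TetR/PtetA, are inducible in this species, so test yours first.

1. Replace the fusion with GFP, keeping the cassette and backbone unchanged.
2. Run cytometry in both hosts at zero, one and two hours, with and without 0.5 µM anhydrotetracycline. Include empty-vector cells, since untreated cells may already glow.
3. Calculate (induced − empty)/(uninduced − empty) from medians. Bright, overlapping peaks with a ratio near one mean constitutive expression. Titrate only if they separate.
4. If you need timing, replace or retune the regulator. Otherwise, evolve continuously and assume mutations start at plasmid entry.
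5. Check the UGI switch by comparing mutagenesis with and without cyclohexanone. It may also be active uninduced.
6. Set library intensity through the deaminase and uracil repair. Expect roughly one mutation per selected clone from the lamprey enzyme with uracil-DNA glycosylase intact, and a few dozen without it. The rat enzyme gives around one without it. UGI mimics the deletion, so omit it for your light library. These figures apply to loss-of-function clones and are not library averages.
7. Calibrate with pyrF between a T7 promoter and terminator. Divide dilution-corrected colony counts on uracil plus 5-fluoroorotic acid by those on uracil alone. Include polymerase-only controls in each repair background, because polymerase itself can raise resistance severalfold. Use rifampicin resistance as a rough off-target check.
8. Sequence the transporter and beyond its terminator. Without glycosylase, expect mostly non-template-strand changes; intact repair reverses the lamprey fusion's preference. One terminator only halves downstream mutation density in repair-deficient cells. Tandem terminators or a dCas9 roadblock may help, but need validation here.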